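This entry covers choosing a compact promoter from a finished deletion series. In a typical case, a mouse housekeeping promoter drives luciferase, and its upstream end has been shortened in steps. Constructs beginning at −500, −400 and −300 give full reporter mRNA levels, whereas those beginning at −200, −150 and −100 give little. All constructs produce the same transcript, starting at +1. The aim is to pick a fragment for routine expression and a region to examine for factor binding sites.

Most people would keep the −300 fragment and examine the interval where activity drops, and here that is correct. Consecutive failures can mislead when trimming an RNA element, because a leftover piece of a dispensable structure may disable the core until a deeper cut removes it. These deletions lie in untranscribed DNA and leave the RNA identical, so no such remnant exists.

1. Calculate (construct − promoterless)/(full length − promoterless) from normalized readings. Subtraction prevents background from counting as activity.

2. Set the pass mark from the spread of replicate controls, so that noise does not decide the boundary.

3. Select the −300 construct, because it is the shortest that passes reproducibly. RNA folding predictions and cuts designed to clear hairpins would add nothing.

4. Mutate candidate sites between −300 and −200, because that is where activity is lost. Use substitutions of equal length to preserve spacing.

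5. Compare the chosen fragment with the full promoter in the destination vector, because neighboring DNA can affect expression.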